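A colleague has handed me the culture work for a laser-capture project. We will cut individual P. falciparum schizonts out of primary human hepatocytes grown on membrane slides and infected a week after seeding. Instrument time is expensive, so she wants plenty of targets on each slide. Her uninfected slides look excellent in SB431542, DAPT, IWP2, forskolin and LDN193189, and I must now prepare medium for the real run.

Handsome monolayers do not promise targets. Those five compounds together preserve hepatocyte character but support schizonts poorly, even though three of them help when used alone. Because we need numbers, I will try 10 µM SB431542 and 5 µM DAPT on separate slides, in serum-free Williams' E plus B27, feeding daily before and after infection. I will count schizonts against additive-free B27 slides sharing the same donor and sporozoites. Combining the two is untested, so I would only do that for the real run after seeing the pair beat both the base and the better single compound.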